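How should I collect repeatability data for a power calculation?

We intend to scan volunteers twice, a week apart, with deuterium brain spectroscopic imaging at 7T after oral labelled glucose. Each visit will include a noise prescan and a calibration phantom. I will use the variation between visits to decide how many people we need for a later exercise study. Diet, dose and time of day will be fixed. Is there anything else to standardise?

Run every visit with the magnet room lighting off at its main breaker. Lighting can add deuterium receive noise, which the breaker reduces, whereas the everyday switch probably lets some persist. You do not want avoidable noise in the data that set your sample size, though its effect on concentration estimates remains unsettled.

Clear this with facilities, making sure emergency lights, ventilation, oxygen monitoring and the intercom are unaffected. Explain the darkness, shut the RF door, flip the breaker and verify that you can monitor your volunteer. Take prescans and images before restoring power, then bring the person out. To be careful, do the phantom with the breaker off too, as calibration presumes similar noise covariance.

Why would unlit lamps matter? Their drivers or power supplies might stay energised. Alternatively, other equipment might share the breaker or couple noise into the lighting wires. Neither explanation is established, and the effect itself is known from just one room and head coil. Comparing noise with switch and breaker off would tell you whether the breaker helps locally, without revealing why. The action is the same under either explanation, so use the breaker for both the pilot and the exercise study.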